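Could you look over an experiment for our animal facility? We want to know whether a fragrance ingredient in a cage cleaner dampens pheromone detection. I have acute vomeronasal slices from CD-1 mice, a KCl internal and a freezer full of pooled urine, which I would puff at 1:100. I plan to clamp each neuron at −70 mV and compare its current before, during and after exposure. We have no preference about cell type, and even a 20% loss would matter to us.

What stands out is that you are seeking a 20% change in a urine-evoked current. Even with KCl inside, that current is only a few picoamperes, so your effect would be about the size of the noise.

Since any cell type is acceptable, use 10 nM 17β-estradiol 3,17-disulfate (E1050), freshly diluted from DMSO with vehicle matched throughout. Plan around 500 pA, which gives you a 100 pA loss to detect. The price is screening: search the apical layer and expect roughly a tenth of cells to respond at best, possibly under one percent.

Begin with focal 5 s pulses at −70 mV. Use vehicle repeats to determine spacing, rundown and the coefficient of variation (CV), then collect enough pulses per condition, n, to bring CV × √(2/n) below 0.07. Calculate 1 − I(fragrance)/I(control) for each cell and confirm washout.

The expected amplitude rests on limited recordings from genetically modified mice, so verify it in your first CD-1 responders. Your conclusion will cover steroid-sensitive apical neurons and will not extend to basal V2R cells.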